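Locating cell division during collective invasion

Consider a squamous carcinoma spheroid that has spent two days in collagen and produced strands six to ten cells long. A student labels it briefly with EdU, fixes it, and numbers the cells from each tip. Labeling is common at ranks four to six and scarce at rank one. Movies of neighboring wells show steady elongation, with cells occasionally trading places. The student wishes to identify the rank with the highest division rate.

The trading of places is the important detail. Hours separate DNA synthesis from mitosis, and swaps can favor forward movement in G2. A drift of only a few micrometers per hour can carry a cell about one position ahead in that time. Rank one can thus have the least EdU and the most divisions. Whether the order reverses depends on the steepness of the S gradient, the drift speed, and the length of G2.

Two-color FUCCI displays S and G2 alike, so separate markers are required. Score S with EdU, mitosis with phospho-histone H3, and G2 with cytoplasmic cyclin B1 in cells lacking phospho-histone H3. Compute G2/S for every rank. Stationary cells with uniform phase durations give a constant value, whereas drift raises it near the tip.

To follow the movement through G2, fix cultures directly after pulses of 15 to 120 minutes. Unlabeled G2 cells finished replication earliest and should have advanced farthest.

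Published results are inconsistent, and the student should verify the pattern by measuring divisions per cell-hour in the movies.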